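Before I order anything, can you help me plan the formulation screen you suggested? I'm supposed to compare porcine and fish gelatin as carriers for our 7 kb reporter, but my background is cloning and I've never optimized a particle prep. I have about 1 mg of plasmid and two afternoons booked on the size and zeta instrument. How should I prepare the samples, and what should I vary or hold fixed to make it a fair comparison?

I'd screen both gelatins at gelatin to DNA mass ratios of 10, 30, 70, 100 and 300. Order both as type A, with similar molecular weights if possible.

Dissolve at 12 mg/mL in 10 mM acetate for 30 minutes at 40 to 55 °C, adjust to pH 5, filter warm and dilute. Cool before adding DNA, since hot mixing can give large, uneven particles. Vortex with equal volumes of 40 µg/mL plasmid, both at 37 °C, then rest for 30 minutes. Keep buffer, temperature, mixing and timing fixed.

On the first afternoon, measure all ten plus gelatin-only blanks. Fish gelatin melts at lower temperatures and may need cooler mixing, so repeat each gelatin's best ratio at room temperature. On the second afternoon, measure three fresh preps of each gelatin's best two conditions. At 1 mL each, that uses 480 µg DNA.

Aim for under 300 nm, a polydispersity index below 0.3, zeta to either side of zero (neutral particles clump) and little free DNA on agarose, then let transfection decide.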